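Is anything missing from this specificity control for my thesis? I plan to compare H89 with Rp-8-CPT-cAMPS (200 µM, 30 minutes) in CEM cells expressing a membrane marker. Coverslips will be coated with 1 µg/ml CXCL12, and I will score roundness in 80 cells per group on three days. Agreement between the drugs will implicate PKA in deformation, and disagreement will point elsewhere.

Best answer: You are letting a competitive antagonist settle the matter without knowing how much competition it will meet. If a stimulus boosts the native ligand, that ligand can reclaim the target with the drug still present.

Here that means cAMP. Gi coupling is no assurance that it falls, and in CEM cells CXCL12 promptly increases it, with calcium partly responsible. This is probably why the Rp compound fails on your coating while H89, which competes with ATP, works. Your rule would wrongly send you elsewhere.

Add a downward coating series that includes 0.3 µg/ml, where the unchanged antagonist dose reduces deformation. Make sure the vehicle group still responds. Include chemokine-free coverslips for each treatment too, because PKA inhibition itself rounds cells, and compare the induced changes at five minutes. If the antagonist alters only resting cells at your original dose, let the weaker coating speak before you blame H89's other targets.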